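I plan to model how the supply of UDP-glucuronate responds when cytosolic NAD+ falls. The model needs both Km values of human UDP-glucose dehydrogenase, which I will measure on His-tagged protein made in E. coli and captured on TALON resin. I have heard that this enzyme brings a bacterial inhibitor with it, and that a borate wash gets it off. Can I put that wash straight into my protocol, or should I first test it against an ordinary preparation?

Put it straight in. For the human enzyme on TALON, the wash removes the inhibitor and preserves activity.

The contaminant is UDP-4-keto-xylose, which occupies roughly three quarters of the subunits, outlasts high salt, dialysis and gel filtration, and produces a lag. By competing with UDP-glucose, it about doubles that apparent Km. The apparent Km for NAD+ comes out very roughly ten to twenty times too high, probably because the inhibited hexamer needs extra NAD+ to become active. That error matters most to you, since your model could predict a collapse in supply at NAD+ levels the clean enzyme handles well.

Make 50 mM Na/K phosphate, pH 7.8. Wash the loaded resin to baseline with this buffer containing 300 mM NaCl and 5 mM imidazole, then 1 M NaCl, then 10% glycerol. Next run glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak has passed. Elute in phosphate with 300 mM imidazole and dialyze.

Build the model on this preparation's constants, allowing for the mild negative cooperativity for NAD+ that remains.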